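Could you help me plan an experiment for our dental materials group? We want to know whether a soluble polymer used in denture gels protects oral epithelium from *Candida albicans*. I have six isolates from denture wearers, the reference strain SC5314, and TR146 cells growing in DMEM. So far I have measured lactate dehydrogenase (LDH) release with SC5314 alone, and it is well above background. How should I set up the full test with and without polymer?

Settle the infection medium first, because you can only measure protection where untreated isolates cause damage. That damage depends on hyphae and the candidalysin they secrete. SC5314 filaments unusually readily, so its success says little about your isolates. Most vaginal isolates remain yeasts or short germ tubes in serum-free DMEM and may cause no reproducible injury, whereas RPMI-1640 supports both filamentation and measurable damage. RPMI is therefore my starting choice, but that advice rests on vaginal isolates and A431 cells, so your oral system needs its own check.

1. Seed about 5 × 10⁴ cells per well in 96-well plates. Grow them to confluence, in RPMI with 10% serum if they tolerate it.
2. Serum-starve overnight in RPMI. Prepare matching DMEM wells for the pilot.
3. Replace the medium with 100 µL of serum-free, phenol red-free RPMI-1640, and suspend the yeasts in that medium too. Use the equivalent DMEM for the comparison wells.
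4. Add one yeast per 100 epithelial cells. For 5 × 10⁴ cells, use 100 µL at 5 × 10³ yeasts/mL. Include SC5314 and uninfected wells in each medium.
5. Incubate for 24 hours at 37°C in 5% CO₂. Inspect infected wells for hyphae and uninfected wells for intact monolayers.
6. Centrifuge gently and measure LDH in the supernatant.
7. Calculate 100 × (isolate − uninfected)/(SC5314 − uninfected), with controls from the same plate and medium.
8. Repeat independently, and adopt the medium in which your isolates consistently exceed background. If only SC5314 does, keep questioning the conditions. Do not add serum, which contributes LDH and drives even weakly filamenting isolates into hyphal clumps.
9. Test polymer against vehicle in the chosen medium, subtracting a matching uninfected control from each. Also add polymer to a cell lysate to check that it does not interfere with the LDH reaction.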